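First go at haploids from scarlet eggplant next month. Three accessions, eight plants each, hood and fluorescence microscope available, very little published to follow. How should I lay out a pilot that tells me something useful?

I would use the Dumas de Vaulx anther culture method for common eggplant, a close relative, and ask just two questions: which accessions respond, and on which induction medium. If possible, grow a responsive common eggplant alongside, so that you can distinguish recalcitrance from a technical failure.

1. Calibrate the buds first. Measure about 15 per accession and stain an anther from each with DAPI, looking for late vacuolate microspores and early bicellular pollen. Published eggplant bud sizes will probably be too large.
2. Use the early flowering flushes and remove fruit. Surface sterilise buds in 70% ethanol for 30 seconds and about 1% sodium hypochlorite for 10 minutes, then rinse three times. Trim off the filaments, which callus readily.
3. Compare C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin against the same medium with 1 mg/L each. Add a third, auxin-free medium: 2.2 g/L MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Some common eggplants that only callus on C form embryos directly on this, though that may not carry over to scarlet eggplant. Split each bud among the three.
4. Plate 120 anthers per accession per medium, ten to a dish, over three or four dates and from all eight plants. That makes 1,080, enough to detect a response of a few percent. Record donor and date.
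5. Incubate for eight days at 35 °C in darkness, then at 25 °C with 12 to 16 hours of light. On day 12, transfer to R medium with 3% sucrose and 0.1 mg/L kinetin, refreshing every 15 days.
6. Stain spare anthers at days 8 and 21 for multinucleate structures. Score embryos and callus separately for three months, moving embryos to hormone-free medium.
7. Check regenerants by flow cytometry or root tip counts, where haploids have 12 chromosomes. Diploids need markers heterozygous in the donor to distinguish doubled haploids from somatic plants.

The staining makes even an embryo-free pilot informative. If nothing divides, vary bud stage and heat duration next. If divisions stall, try earlier transfer to R. If you get mainly wall callus on all three media, move to isolated microspores.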